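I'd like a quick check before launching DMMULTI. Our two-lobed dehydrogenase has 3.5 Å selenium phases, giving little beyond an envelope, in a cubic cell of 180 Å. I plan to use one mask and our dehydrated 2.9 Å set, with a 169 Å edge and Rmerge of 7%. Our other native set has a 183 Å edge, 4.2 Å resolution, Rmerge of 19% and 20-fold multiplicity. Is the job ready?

Reply: Your partner was chosen for its precision, but it is also the specimen most altered from the reference. An average is only useful if its inputs agree once overlaid, and a flexible object in a tighter space may no longer overlay as a whole.

Going from 180 to 169 Å removes about 17% of the volume. The lobes may have twisted, which refining one rigid operator cannot repair. That is probably why such partners can give unreadable maps, although there is no established cutoff. You might wrongly blame the selenium phases.

Launch it with the 183 Å crystal, the nearest in cell. Its Rpim is about 19%/√19, or 4.4%, so don't reject it on Rmerge. Mask around tentative helices after density modification, index consistently, and let a near-identity operator refine. Once connectivity improves, cut out the density of each lobe and run separate molecular-replacement searches against the 2.9 Å set. Phase that crystal from the two solutions together, and build if both lobes are readable.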